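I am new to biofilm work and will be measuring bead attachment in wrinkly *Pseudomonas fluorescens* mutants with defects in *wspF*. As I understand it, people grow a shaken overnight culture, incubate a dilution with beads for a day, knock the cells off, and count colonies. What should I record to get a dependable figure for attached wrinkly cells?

Record the appearance of the colonies as well as their number, both going into the assay and coming out. A culture founded by a wrinkly colony can be substantially smooth two days later, probably because suppressor mutations remove the burden of making extra matrix. Recovering cells from a bead does not guarantee that they are wrinkly, so an undivided count can mislead you.

Begin with three or more separate wrinkly colonies per strain, and keep liquid passages to a minimum. Disperse each overnight culture and plate it when you inoculate the beads. Plate the bead harvest the next day, checking that clumps have broken up. At both stages, count the two forms separately against ancestral colonies of matching age.

Multiply each harvest count by the dilution factor and by recovery volume / plated volume. Report wrinkly and total colony-forming units per bead, along with smooth / (smooth + wrinkly) at each stage.

A quarter or a third being smooth need not mean contamination. Little is known about how this varies among alleles and conditions, so measure it for every strain.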